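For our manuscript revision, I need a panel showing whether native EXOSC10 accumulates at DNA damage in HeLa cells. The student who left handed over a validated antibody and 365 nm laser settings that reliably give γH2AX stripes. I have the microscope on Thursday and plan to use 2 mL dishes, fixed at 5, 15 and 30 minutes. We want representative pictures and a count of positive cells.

What will decide this panel is where EXOSC10 starts out. Most of it sits in nucleoli, so simply irradiating and staining would give me brilliant spots and stripes I might call negative. I need it dispersed first.

After overnight sensitization with 10 µM BrdU, each dish gets 2 µL of 40 µM actinomycin D, making 40 nM, one hour before its turn at the laser. I will stagger the additions and keep the drug in the imaging medium. That concentration mainly inhibits RNA polymerase I. I must resist adding extra, because recruitment appears to require polymerase II, which higher doses also block.

An unirradiated, treated dish will tell me whether the protein has shifted into the nucleoplasm and whether the drug alone raises γH2AX. I will also stripe a drug-free dish. For each time point, I will score EXOSC10 at γH2AX stripes in 20–30 cells, in three experiments. The legend must mention the pretreatment, since intensity and timing may differ from those in untreated cells.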